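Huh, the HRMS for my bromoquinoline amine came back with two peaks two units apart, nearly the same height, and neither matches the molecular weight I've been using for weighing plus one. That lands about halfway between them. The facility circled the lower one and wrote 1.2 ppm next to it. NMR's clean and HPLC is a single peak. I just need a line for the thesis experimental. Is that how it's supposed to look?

Yes, that's exactly how a monobromo compound should look. Bromine is almost equally ⁷⁹Br and ⁸¹Br, so you get two peaks two units apart. Your weighing molecular weight uses the average, which is why it lands between them, and it's still the right one for weighing.

The circled peak is the ⁷⁹Br ion, and 1.2 ppm is comfortably within the usual 5 ppm limit. Assuming the report lists ESI and the protonated ion, write:

HRMS (ESI) m/z: [M + H]⁺ calcd for [ion formula, with ⁷⁹Br] [calculated mass]; found [circled mass].

- Include the extra hydrogen in the formula.
- Copy the facility's calculated monoisotopic mass, and give both masses to four decimal places.

Quoting the ⁸¹Br peak as well is optional.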